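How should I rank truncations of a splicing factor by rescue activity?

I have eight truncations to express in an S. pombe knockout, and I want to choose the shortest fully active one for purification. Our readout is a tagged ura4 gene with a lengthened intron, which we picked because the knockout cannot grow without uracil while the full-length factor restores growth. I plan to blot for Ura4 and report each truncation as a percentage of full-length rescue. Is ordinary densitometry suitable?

It is suitable only if full-length rescue gives a band well above background, so check that first. Restoring growth takes very little Ura4. Your reporter could be poorly spliced even with the intact factor, leaving you dividing noise by noise and purifying the wrong fragment.

If the band is faint, compare empty vector and full-length rescue across branchpoint-to-acceptor distances of roughly 12, 16, 21 and 30 nucleotides, using plates, RT–PCR and blots. Avoid adding a closer acceptor. Rank your truncations on the intermediate reporter that gives a solid rescued band and a clearly weaker knockout band. The knockout may well grow with that reporter, which is fine. Retain your present one for growth tests, and load the efficient one to verify detection.

Using loading-normalized signals within the linear range, calculate percentage rescue as 100 × (truncation − empty vector)/(full length − empty vector).

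If you cannot change reporters, use quantitative RT–PCR with a validated exon-junction primer, normalized to another transcript from the reporter plasmid. Growth alone cannot establish that a fragment is fully active.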